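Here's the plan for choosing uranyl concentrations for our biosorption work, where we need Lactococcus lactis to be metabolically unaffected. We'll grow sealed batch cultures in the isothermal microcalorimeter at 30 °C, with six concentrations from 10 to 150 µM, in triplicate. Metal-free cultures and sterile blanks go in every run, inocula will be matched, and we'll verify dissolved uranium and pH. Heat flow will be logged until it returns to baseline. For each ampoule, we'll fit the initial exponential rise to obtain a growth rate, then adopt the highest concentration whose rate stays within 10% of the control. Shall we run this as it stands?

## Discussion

Precipitation and pH shifts could make the nominal doses misleading, but you are measuring both. Blanks cover chemical heat, and matched inocula remove most variation in timing. Limited oxygen in sealed ampoules matters little for a fermenter like Lactococcus.

That leaves the question of whether the initial rise represents the whole exposure. Early on, the cells have had little time to accumulate uranium, and the medium is still close to its starting state. Later, they have produced lactic acid and consumed nutrients, which can change how uranyl is partitioned among phosphate, organic ligands and cell surfaces. Treated and control cultures could therefore start at the same rate and separate only when the cells face acid stress and a different mix of uranium species. Total dissolved uranium would not necessarily show that change.

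Your rule would pass such a culture, possibly even at 150 µM, although its later growth slowed or its peak activity fell. It would also miss a longer lag followed by normal growth. Since biosorption usually involves dense cells and sustained contact, the later behavior is at least as relevant to you. I consider this a substantial risk, though I can't predict the concentration at which it would appear. Fortunately, you are already recording the data needed to see it.

So run the cultures as designed, but change the acceptance rule first. Plot heat flow against cumulative heat, which lets you compare cultures at similar stages of fermentation, and fit any later growth phase separately. Adopt the highest concentration at which the early rate, later rate, peak heat flow, time to peak and total heat all stay within 10% of the control, with the lower doses passing too.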